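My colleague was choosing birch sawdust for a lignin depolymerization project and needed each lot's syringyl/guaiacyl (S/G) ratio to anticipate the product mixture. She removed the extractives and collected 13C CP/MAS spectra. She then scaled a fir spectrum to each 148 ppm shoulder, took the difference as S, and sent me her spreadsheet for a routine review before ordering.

Refit the original spectra with one shared model in which only amplitudes change, fixing positions, widths and shapes from a representative lot. S/G is the 153 ppm area over the combined 148.5 and 146.5 ppm areas.

Her ranking will probably survive, but her ratios are likely about halved and too similar. The suspected cause is fir's own 153 ppm shoulder, which takes S signal away during subtraction. Fitted values should sit much nearer HSQC and pyrolysis mass spectrometry values. Because support rests on poplar and findings elsewhere are mixed, she should test several lots by HSQC.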